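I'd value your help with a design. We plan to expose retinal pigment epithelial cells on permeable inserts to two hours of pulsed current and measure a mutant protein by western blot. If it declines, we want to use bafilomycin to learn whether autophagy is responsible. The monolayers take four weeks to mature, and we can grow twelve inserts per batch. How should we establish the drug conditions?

Start from the fact that the drug has a job to do while another treatment is acting on the cells. Conditions worked out at rest may not carry over, and a block that lapses unnoticed makes its target look irrelevant.

For you, that other treatment is the current. In SH-SY5Y cells, electrical stimulation can largely abolish the LC3-II rise produced by bafilomycin. With little evidence and no known mechanism, I can't say that your epithelium will follow suit. If it did, you could reject autophagy simply because the protein kept declining.

Establish the conditions with the current on. Divide your twelve inserts, all expressing the mutant, among vehicle and bafilomycin, each with sham or pulses. Try 40 nM for six hours as a starting point, pulsing during the final two, and lyse straight away so that markers cannot rebuild. Normalized LC3-II should rise with drug in sham inserts, and comparably in pulsed ones if the block holds. Confirm this across batches before treating any continued decline as autophagy-independent.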